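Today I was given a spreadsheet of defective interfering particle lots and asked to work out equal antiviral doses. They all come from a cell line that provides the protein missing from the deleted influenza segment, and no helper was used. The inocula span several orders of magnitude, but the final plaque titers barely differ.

Flat titers like these can arise because the cells make the interfering segment unnecessary. After very dilute inoculation, particles without it probably multiply and still form plaques, so equal titers could hide a tenfold or greater potency gap. I will divide junction-specific RT-qPCR copies by the mean of two essential segments and look for a drop. That evidence is indirect, so I will base doses on suppression in non-complementing cells at a challenge multiplicity of 0.01, read by plaques on those cells, with RNA and titer as support.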